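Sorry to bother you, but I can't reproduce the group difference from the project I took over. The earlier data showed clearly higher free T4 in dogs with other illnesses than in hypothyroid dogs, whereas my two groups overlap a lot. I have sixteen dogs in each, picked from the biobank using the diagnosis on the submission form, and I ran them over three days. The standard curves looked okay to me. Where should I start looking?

Start with the diagnoses, because submission forms often record what was suspected, and many dogs tested for hypothyroidism don't have it. These are the causes I'd check, likeliest first.

1. The groups may be mixed. Review the records blind to your results, requiring compatible signs with low total T4 and high TSH, or confirmation by stimulation testing or scintigraphy. Exclude dogs already taking levothyroxine.

2. Your sick dogs may differ from the earlier ones. Severe illness, glucocorticoids, phenobarbital and sulphonamides can lower free T4, so apply the original criteria. Also compare how many had low total T4, since low free T4 clusters in those dogs.

3. The assay may differ. Direct immunoassays aren't interchangeable with equilibrium dialysis, and T4 autoantibodies can falsely raise their results. Even dialysis can read low in anywhere from very few to over half of sick dogs with low total T4. Labs' results are mixed, so check your lab's figures for such dogs, and match the original method, kit and lab.

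4. Runs or storage may have added scatter, which good standard curves won't rule out. Compare control sera across days and check thaw histories, then rerun fresh aliquots with both groups mixed in each run if needed.

The quickest check is to plot every dog by group, marking run day and confirmed diagnosis. High hypothyroid values suggest misclassification, treatment or antibodies, low sick values suggest severity, drugs or method, and shifts by day suggest the runs.

If records are thin, measure TSH on leftover serum, remembering that about a quarter of hypothyroid dogs have normal values. If it's still unclear, send the overlapping samples for dialysis at a reference lab. A low result during illness won't establish hypothyroidism, so look for results after recovery too.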